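**When the probe damages the preparation**

If silencing inhibitory neurons with light leaves a mouse's sound tuning unchanged, a hasty reader decides that those neurons contribute nothing. Yet strong silencing, even during calibration, can leave the cortex irreversibly firing in bursts, possibly hiding their contribution. More generally, an intervention that disables a preparation can no longer reveal how it normally works.

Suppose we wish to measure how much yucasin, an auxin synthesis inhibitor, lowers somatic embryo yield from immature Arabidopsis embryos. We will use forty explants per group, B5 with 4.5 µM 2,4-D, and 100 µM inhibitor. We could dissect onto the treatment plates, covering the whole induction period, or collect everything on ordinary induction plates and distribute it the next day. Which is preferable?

The first schedule applies the full treatment before the preparation is known to tolerate it, and lasting harm at the outset spoils every later measurement. The explants stand where the cortex stood, and early yucasin where the bright calibration did. The error runs the other way, however. Damaged cortex may conceal an effect, while dead explants imitate a total block.

Embryos placed on yucasin immediately after dissection can all die, although the evidence is limited and the cause unknown. The remedy, which dimming a light would never suggest, is to wait one day. That still precedes detectable embryo identity by about five days.

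Choose the second schedule. After a day without inhibitor, transfer both groups, one to yucasin and one to 0.1% DMSO. Record survival throughout, and accept a count of zero only from explants shown to be alive.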